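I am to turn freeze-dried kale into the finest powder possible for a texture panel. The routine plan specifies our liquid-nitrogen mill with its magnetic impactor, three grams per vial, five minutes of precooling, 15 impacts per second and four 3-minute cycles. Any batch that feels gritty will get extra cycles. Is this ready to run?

Fifteen is the top of the dial, and nothing lower is to be tried. Useful output often peaks at moderate drive, because forcing a process can interfere with it. I recall that in yeast, nicking DNA on both sides of a repeated gene adds copies, but two strong nicks can add fewer than a strong and a moderate one, possibly because simultaneous breaks spoil repair.

My drive is impactor rate and my output is fineness, so I could be giving the panel needlessly gritty kale. Dried root comes out about twice as coarse at 15 as at 10, for reasons still untested, and more grinding doesn't close the gap. Leaves may differ, but I can't trust the fallback.

So it isn't ready. The finest powder may come from a middle rate, which I must find before touching duration. I'll mill three-gram loads at 8, 10, 12 and 15, rank them by laser diffraction, and repeat the winner and its neighbours. Then I'll shorten or lengthen the cycles at that rate.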